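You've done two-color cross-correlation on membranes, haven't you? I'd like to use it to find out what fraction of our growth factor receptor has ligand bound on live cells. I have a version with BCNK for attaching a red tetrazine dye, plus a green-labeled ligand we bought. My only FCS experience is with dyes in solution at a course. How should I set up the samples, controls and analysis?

I haven't run experiments myself, but cross-correlation suits this question. Use low-expressing cells, roughly 10 to 100 receptors per µm², in glass-bottom dishes. Wash out BCNK for an hour, label with about 1.5 µM impermeant far-red tetrazine for 5 to 10 minutes on ice, and wash. Add ligand afterward, since binding can alter labeling. Titrate ligand around its Kd, which BCNK may shift, measuring promptly at room temperature to slow internalization.

Calibrate both focal volumes with free dyes, then focus on flat membrane and take six 10 second traces on each of 15 to 20 cells. Use a few microwatts or less, and interleaved excitation if available. Discard traces with bleaching or bright vesicles. If drift dominates, switch to line-scanning FCS.

Include single-color samples for crosstalk, a hundredfold excess of unlabeled ligand for specificity, and cells without BCNK for background. A membrane protein carrying both colors gives your practical maximum, which will be well below 100%.

Fit two-dimensional diffusion, adding a fast three-dimensional component for free ligand. The fraction of receptor occupied is the cross-correlation amplitude divided by the green autocorrelation amplitude, after correcting for background, crosstalk and focal overlap. Dividing by red instead gives the fraction of ligand on labeled receptor. Expect that second ratio to be low and red counts to underestimate density, because live-cell tetrazine labeling can leave most receptors unlabeled. The first ratio tolerates this. Yields vary between systems, so check yours against a brightness-calibrated eGFP fusion, without green ligand.

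Unlabeled ligand makes occupancy look low, and dimerization distorts the ratio, so check the ligand's degree of labeling and also report values relative to saturating ligand. Knocking out endogenous receptor gives cleaner numbers.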